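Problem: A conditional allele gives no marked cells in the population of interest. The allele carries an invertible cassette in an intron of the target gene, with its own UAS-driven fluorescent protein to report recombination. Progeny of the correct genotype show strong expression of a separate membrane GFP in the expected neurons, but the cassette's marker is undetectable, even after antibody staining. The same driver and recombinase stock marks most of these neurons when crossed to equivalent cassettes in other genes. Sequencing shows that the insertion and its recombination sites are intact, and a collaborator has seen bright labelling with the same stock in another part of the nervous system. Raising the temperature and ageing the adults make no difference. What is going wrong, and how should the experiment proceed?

Most likely, the host gene is off in these neurons and its chromatin silences the cassette's UAS reporter, so it may be inverting invisibly. That mechanism is unproven, and the recombinase may instead be unable to reach this locus here.

- First check wild-type expression by transcript data or staining. Expect a Gad1 or VGlut insertion, for example, to stay dark in cholinergic neurons.
- Test inversion by PCR across the inverted junction in sorted GFP cells, with a no-recombinase control. A product suggests silencing, although it doesn't show how many cells flipped.
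- To confirm, cross a germline-inverted allele to your driver. If the neurons stay dark, the reporter is silenced. If they light up, recombination is limiting, so try a stronger recombinase or earlier driver.

If the gene is off, record zero labelling as a valid result, with nothing to knock down. If it is expressed, identify cells by GFP and verify knockdown by antibody or RNA FISH. Failing that, use another insertion, RNAi or cell-specific CRISPR.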